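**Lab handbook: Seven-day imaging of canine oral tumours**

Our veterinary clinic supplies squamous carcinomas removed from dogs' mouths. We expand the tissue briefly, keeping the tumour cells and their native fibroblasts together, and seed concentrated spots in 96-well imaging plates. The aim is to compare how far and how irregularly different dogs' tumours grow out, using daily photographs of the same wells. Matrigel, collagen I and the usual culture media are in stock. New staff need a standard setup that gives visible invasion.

This procedure comes from limited experience with human head and neck cultures. Treat it as unproven in dogs until your own wells pass step 6.

1. **Leave collagen I out of the assay gel.** Although it seems the natural way to promote invasion, it stimulates resident fibroblasts to pull, which can ruin the gel about five days in. Contraction also makes a tumour look smaller. No dose is known to avoid this.
2. **Bank conditioned medium.** Take myofibroblastic tumour fibroblasts at about passage four to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum. Centrifuge their medium, filter at 0.22 µm, pool and store at −80°C. Pooling keeps the feed consistent between plates.
3. **Blend it 1:1 with complete Endothelial Cell Growth Medium 2.** This blend takes over the job of inducing invasion, which plain serum medium does poorly. Keep both halves, because endothelial medium alone loses fibroblasts during expansion on plastic, and low-serum DMEM does not maintain them either.
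4. **Lay a base of 30 µL Matrigel at 4 mg/mL.** Allow two hours for it to form a stable support.
5. **Top with 10 µL of the same gel and inject 5,000 cells in 5 µL centrally before it sets.** A tight spot grows better than dispersed cells. Feed with the blend, using changes every two to three days as an untested starting point.
6. **Follow untreated wells from every dog for the full week.** Late retraction, or fibroblasts spreading across the plate bottom, would compromise the measurements.
7. **Report area and perimeter²/(4π × area).** The second value rises from one as the outline departs from a circle, separating irregular outgrowth from simple enlargement.
8. **Finish with E-cadherin and vimentin staining, using antibodies suitable for dog tissue.** This shows whether both populations survived. Do not score double-positive cells as fibroblasts, since they may be tumour cells in partial epithelial–mesenchymal transition.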